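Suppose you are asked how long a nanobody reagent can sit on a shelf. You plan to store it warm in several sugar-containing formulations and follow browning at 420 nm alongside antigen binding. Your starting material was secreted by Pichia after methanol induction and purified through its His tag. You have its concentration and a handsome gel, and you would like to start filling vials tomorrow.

A Pichia product that looks pure on a gel can still have yellow pigment bound to it. That pigment absorbs broadly around 400 nm, so your vials could be colored before any aging begins. Subtracting day zero assumes that the pigment stays constant in storage, which you do not know.

Take a spectrum today, and repurify if that band appears. Salt will not shift it, and neither will Triton X-100. What releases it is washing the captured nanobody in 1% lauryldimethylamine N-oxide, or LDAO.

Your running buffer is 20 mM Tris with 150 mM NaCl at pH 8.0. After dialyzing the medium against PBS, put it over Ni-NTA and rinse with 20 column volumes containing 20 mM imidazole. Give it 20 volumes containing the LDAO, then 30 with no detergent, and recover it with 300 mM imidazole.

Fill vials once the trace sits at baseline from 350 to 500 nm. Experience extends to only a few nanobodies, so confirm yield and binding against an untreated sample. Measure leftover LDAO too, because detergent can itself alter stability.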